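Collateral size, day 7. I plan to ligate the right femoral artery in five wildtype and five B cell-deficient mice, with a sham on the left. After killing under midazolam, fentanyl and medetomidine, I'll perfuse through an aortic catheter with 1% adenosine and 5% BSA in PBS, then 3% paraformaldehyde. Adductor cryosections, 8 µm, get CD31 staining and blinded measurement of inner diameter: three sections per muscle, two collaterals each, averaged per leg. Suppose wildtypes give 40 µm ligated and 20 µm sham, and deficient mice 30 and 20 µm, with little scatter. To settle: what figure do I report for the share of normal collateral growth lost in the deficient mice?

Growth is the increase over the sham leg, since the collaterals were already about 20 µm across before surgery. Wildtypes gain 40 − 20 = 20 µm, and deficient mice gain 30 − 20 = 10 µm. Comparing the final diameters directly would give a 25% deficit, but that counts the pre-existing vessel as though it were growth.

Could the deficient collaterals simply have been more constricted when fixed? For tone to explain the gap, they would have to be held a quarter below their relaxed diameter, and only on the ligated side, because the shams match. Medetomidine can constrict vessels, but both groups receive it, and the vessels are then flushed with 1% adenosine. That is roughly 37 mM, far above the concentration needed to dilate them, and fixation follows directly. A selective constriction of that size is very unlikely to survive this treatment, so I can read the diameters as structural. Shrinkage during processing should affect both genotypes in similar proportion and cancel in the ratio.

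The mouse is the unit of analysis, giving five per group. I'll subtract each animal's sham mean from its ligated mean, compare those gains between genotypes, and calculate a confidence interval for their ratio. With little scatter, a 10 µm difference should be clear. I'll specify that the measure is diameter, because luminal area would give a different percentage.

The share lost is (20 − 10)/20. **I'll report that B cell-deficient mice lose 50% of normal collateral growth in inner diameter at day 7.**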